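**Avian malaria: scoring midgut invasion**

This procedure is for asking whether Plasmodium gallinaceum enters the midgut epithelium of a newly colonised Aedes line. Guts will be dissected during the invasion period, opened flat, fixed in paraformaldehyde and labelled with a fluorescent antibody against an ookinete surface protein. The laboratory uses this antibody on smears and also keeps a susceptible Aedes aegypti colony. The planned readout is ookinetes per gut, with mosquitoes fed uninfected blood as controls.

A hasty reading would call the new line resistant because its sheets are dark, although the stain may simply be unable to show ookinetes there. This happens in P. falciparum, where the anti-Pfs25 antibody 32F71 works on acetone-fixed homogenates but leaves heavily infected, paraformaldehyde-fixed sheets looking empty. That evidence is limited to one protocol and strain, and the cause is unresolved. Whether your antibody behaves similarly needs testing.

1. Infect the susceptible colony alongside the new line. A resistant mosquito can be truly empty, so it cannot serve as the test of a stain.
2. Dissect susceptible mosquitoes while ookinetes are crossing the epithelium. Use the timing for your own parasite and host, because the 24–32 hour peak applies to P. falciparum in Anopheles stephensi.
3. Keep the rest of that cohort until oocysts can be counted. They provide independent evidence of invasion.
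4. Put infected and uninfected guts through the exact protocol you intend to use. Uninfected guts show background, but they are blank whether or not the antibody detects parasites.
5. Read the sheets and oocysts together. Ookinetes within the epithelium and clean controls mean you can proceed. Dark sheets with many oocysts mean detection failed. If both are negative, feed again, because nothing has been tested.
6. Accept no substitute for that result. Smears lose parasite position, and oocysts are a later stage on the outer gut surface, so neither validates detection inside the epithelium. A different antibody or fixative is worth trying, but must pass the same test.
7. Meanwhile, collect blood-fed guts at several times across invasion, cut each entirely into 2 µm sections and stain with Giemsa. Examine them all at 400× and 1000×. Track parasites through neighbouring sections to avoid duplicates, and record those inside the epithelium separately from those yet to enter.

Judge the new line from sections until the sheet stain passes.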